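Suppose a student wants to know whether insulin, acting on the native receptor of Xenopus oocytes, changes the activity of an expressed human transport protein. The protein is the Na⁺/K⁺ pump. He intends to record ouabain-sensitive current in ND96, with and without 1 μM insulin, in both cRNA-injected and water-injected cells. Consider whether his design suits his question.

**1. When is ND96 known to hide an insulin response?**

It does so when urate uptake by human GLUT9a is measured in oocytes that depend on their native receptor. The hormone approximately triples that uptake in medium lacking K⁺, whereas no stimulation is detectable in the 2 mM K⁺ of ND96. For many other transporters, that is good reason to try both solutions.

**2. Could a K⁺-free bath give this student a better view of his protein's response?**

No, it could not. His protein is the Na⁺/K⁺ pump, which must bind external K⁺ to complete its normal cycle. Taking that ion away would stop the very pumping he wants to measure, whether or not insulin was present.

**3. How should he proceed?**

His design is appropriate. He should calculate pump current as the current before ouabain minus the current after it, and use the matching water-injected cells to account for the oocyte's own pumps. He should then compare treated with untreated groups, keeping ND96 throughout.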